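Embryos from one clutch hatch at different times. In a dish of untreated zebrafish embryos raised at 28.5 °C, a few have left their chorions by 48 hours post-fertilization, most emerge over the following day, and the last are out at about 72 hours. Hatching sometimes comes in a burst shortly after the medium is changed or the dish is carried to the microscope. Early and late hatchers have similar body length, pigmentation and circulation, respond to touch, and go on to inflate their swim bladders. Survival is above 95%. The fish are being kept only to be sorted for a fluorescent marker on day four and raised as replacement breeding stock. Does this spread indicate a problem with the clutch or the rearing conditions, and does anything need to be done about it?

No, this is normal, and nothing needs fixing. Zebrafish at 28.5 °C typically hatch between 48 and 72 hours, even within one clutch. Hatching depends on enzymes softening the chorion and the embryo wriggling free, so it is a poor guide to developmental stage. The bursts happen because handling prompts movement and helps rupture chorions that are already weakened. With survival above 95% and normal swim bladders, you have a healthy clutch, and early and late hatchers are equally worth raising.

Just carry on with routine care:

- Keep about 50 embryos per 90 mm dish, refresh the medium daily, and remove empty chorions, which encourage microbial growth.
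- Sort on day four as planned. If the larvae won't stay still, use about 160 mg/L buffered tricaine for a few minutes, then rinse them into fresh medium. Compare against a nontransgenic larva so that yolk autofluorescence doesn't mislead you.
- Start feeding at about day five, and raise more positives than you need, since sex ratios can be lopsided.

If a future clutch has healthy embryos still unhatched well past 72 hours, as can happen after egg bleaching, simply open the chorions with two pairs of fine forceps.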